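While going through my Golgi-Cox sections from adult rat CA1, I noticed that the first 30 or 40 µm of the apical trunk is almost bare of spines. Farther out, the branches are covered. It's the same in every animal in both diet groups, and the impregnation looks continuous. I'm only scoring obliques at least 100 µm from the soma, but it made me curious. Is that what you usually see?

Yes, that's normal for CA1 pyramidal cells. The proximal apical trunk carries very few spines, often for as much as 100 µm in adult rats. Its input is mostly inhibitory and lands directly on the shaft, whereas the excitatory Schaffer collateral synapses sit on spines along the obliques and the more distal trunk. Continuous impregnation and the same pattern in every animal are just what you'd expect from real anatomy.

Scoring obliques at least 100 µm from the soma keeps you clear of that zone, so carry on as planned. Just start each segment a consistent distance from its branch point, say 10 µm, since the thick, opaque trunk can hide spines at the junction.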